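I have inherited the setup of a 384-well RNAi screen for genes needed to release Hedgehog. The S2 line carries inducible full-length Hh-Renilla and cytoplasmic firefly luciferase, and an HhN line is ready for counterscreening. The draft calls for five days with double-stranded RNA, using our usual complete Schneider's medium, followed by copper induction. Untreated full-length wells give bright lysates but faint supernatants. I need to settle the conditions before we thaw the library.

I could blame the faint supernatants on the membrane anchor and simply read longer. But Hh only acquires that anchor by reacting with cholesterol as it cleaves itself. Fly cells make no sterols, and an overexpressed reporter can outrun what serum provides. I might be screening cells full of precursor stuck in the endoplasmic reticulum, where a change in sterol supply could pass for a change in release.

So cholesterol goes in before and during expression. I'll pilot a water-dispersible concentrate at 0, 0.5×, 1× and 2×, plus carrier alone, on the screen's own schedule. Larger parallel wells will provide lysates for signalling-domain blots. I want the smallest well-tolerated dose at which processed/(processed + precursor) levels off.

Relief of a shortage should increase that fraction and the full-length medium/lysate ratio without lifting HhN's ratio.

Both lines will then receive the chosen dose in complete medium throughout knockdown, and again for the 36 hours in 100 µM copper sulfate. I'll watch firefly for toxicity and check cleavage again when following up hits.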